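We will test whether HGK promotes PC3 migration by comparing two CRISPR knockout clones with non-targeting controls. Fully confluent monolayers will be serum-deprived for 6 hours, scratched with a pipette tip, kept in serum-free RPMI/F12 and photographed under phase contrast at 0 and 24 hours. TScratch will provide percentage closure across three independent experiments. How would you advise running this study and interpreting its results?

Let's start with what a scratch assay relies on. It suits fibroblast and epithelial monolayers that stay attached, leave a clear edge and divide little without serum. PC3 cells attach, reach confluence and tolerate a day or so without serum, although they arrest less completely.

Could division then masquerade as migration? PC3 cells double in roughly 25 to 35 hours with serum, and we have six hours of deprivation followed by a serum-free assay. Only the difference in residual growth between lines matters, and mainly near the edge. If controls grew by roughly 25% and knockouts by 15%, we would have under 10% more control cells. That could colour a marginal result, but would hardly explain 60% versus 35% closure. A parallel cell count in the same medium would check both growth and survival, so we needn't add mitomycin C and its toxicity.

We also rely on a recognisable edge. PC3 cells are loosely cohesive, and some enter the gap singly, where TScratch may miss them. They usually cover little area compared with the advancing fronts, so consistent thresholds and a look at the outlines should suffice.

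We can run this as planned, rinsing off debris, keeping starting widths similar and imaging the same marked fields, with gaps wide enough to remain open at 24 hours. If both verified knockout clones close less than the controls, we can reasonably conclude that HGK promotes PC3 migration under these conditions. A defect in only one would suggest clonal variation, which re-expressing HGK could resolve.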